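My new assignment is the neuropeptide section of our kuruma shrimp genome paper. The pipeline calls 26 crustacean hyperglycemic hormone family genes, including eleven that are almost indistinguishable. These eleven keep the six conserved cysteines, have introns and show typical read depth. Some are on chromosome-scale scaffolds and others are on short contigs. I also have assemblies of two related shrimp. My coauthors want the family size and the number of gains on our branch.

Recent duplication, gene conversion and uncollapsed haplotypes are all possible. So is one hormone-like gene in a large DNA virus integrated many times. Cysteines and introns won't exclude that, and real viral copies would have typical depth. What matters most is identifying the repeated unit and comparing its copy number with eleven.

1. I'll compare the loci with available endogenous virus and repeat sequences, including nimaviruses, and align their flanks. If similarity runs through neighboring genes, I mustn't simply purge them as haplotypes.

2. If the unit is unknown, I'll collect genomic BLASTN matches, build a consensus and extend it stepwise both ways until the termini appear. It could span hundreds of kilobases, and I want three loci supporting it throughout. Keeping only virus-like contigs could lose the very region I care about.

3. I'll annotate the consensus, allowing spliced genes, and look for viral polymerase, capsid and envelope genes. I need profiles as well as protein searches because amino acid identity can drop below 30%.

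4. I'll map it back and intersect the matches with all 26 candidates. A cutoff above 95% nucleotide identity may suit recent insertions, but my own identity distribution should decide.

5. I'll calculate copy number as total nonoverlapping matched length divided by consensus length. Half the number of element-host junctions provides a cross-check, and I should look for those in telomeric repeats too. Even if both come near eleven, each gene must be placed inside the element individually.

6. I'll report virus-borne copies separately, exclude them from gains and losses, and mark ambiguous short contigs unresolved. Both relatives need the same screen, since their viral loads could differ greatly. Then I'll assess the remainder for allelism and duplication.

Copies in ordinary shrimp sequence with no link to an element remain host candidates, although old, degraded insertions may resist reconstruction. Evidence on how often viruses inflate counts is thin, so these flanks will have to settle our case.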